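Every stain needs somewhere to land. Cover that place, and your target will seem to have gone, however much of it remains.

Take a Pseudomonas biofilm, where bacteria live among fibres of DNA. Those fibres carry messenger RNA, but add a fluorescent probe for it and you see almost nothing. The DNA is in the way. Nibble some off with an enzyme, and the signal appears.

Or take HIV-1 capsids inside a nucleus. Antibodies stain them so weakly that you might think they had fallen apart. They are actually wrapped in a host protein, CPSF6. Capsids out in the cytoplasm stain brightly, so the same antibody succeeds and fails within one cell.

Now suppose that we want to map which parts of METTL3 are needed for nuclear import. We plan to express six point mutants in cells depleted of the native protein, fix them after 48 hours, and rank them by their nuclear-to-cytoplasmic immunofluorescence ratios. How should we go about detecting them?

Notice that we are deliberately putting our target into different neighbourhoods, where different things may cling to it. A mutant stranded in the cytoplasm could be as hard to see as that RNA or those capsids. Its ratio would come out too high, and we might call it normally imported, or merely poorly expressed.

You couldn't deduce which antibody has this trouble, so I'll tell you. Abcam ab195352 stains the nuclear pool and misses most of the cytoplasmic one, even though it passes knockdown validation and sees both on a western. Here, covering is only a hypothesis, and we know of nothing to digest or displace. So use Proteintech 15073-1-AP. Tag the constructs as well, and check that tag and antibody show the same distribution for each mutant. Then blot nuclear and cytoplasmic fractions, with purity markers, and accept an import defect when the methods agree in direction.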